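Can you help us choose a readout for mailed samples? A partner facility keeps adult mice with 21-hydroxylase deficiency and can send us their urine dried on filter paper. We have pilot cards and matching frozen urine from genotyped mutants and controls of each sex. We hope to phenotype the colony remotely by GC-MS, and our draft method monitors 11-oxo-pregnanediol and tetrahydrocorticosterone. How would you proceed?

Aim instead for the marker that rises in both sexes, a tetrahydroprogesterone with three added hydroxyl groups, provisionally placed at 6, 11 and 16. Mice hydroxylate their excess progesterone so extensively that human-inspired choices like 11-oxo-pregnanediol can overlook the useful peak. Locate it in full scans of the frozen urine, comparing same-sex genotypes. Its methyloxime-trimethylsilyl derivative should have mass 683, but exclude tetrahydrocortisol by retention index and full spectrum. Then check recovery from the paired cards, since performance on paper is unestablished. Keep tetrahydrocorticosterone for females only, because healthy males also test blank.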